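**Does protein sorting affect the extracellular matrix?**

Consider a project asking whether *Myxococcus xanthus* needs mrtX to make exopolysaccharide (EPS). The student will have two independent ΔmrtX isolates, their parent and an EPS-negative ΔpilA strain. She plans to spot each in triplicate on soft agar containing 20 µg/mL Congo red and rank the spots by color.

This design confounds staining with growth. Congo red at 20–30 µg/mL is more inhibitory to ΔmrtX than to its parent, and the resulting sparse spot may look EPS-deficient even though other stains detect no defect. Restoring the gene also restores dye resistance, so complementation leaves the ambiguity intact.

Instead, prepare 0.5% CTT plates with 0.5% agar in three versions: undyed, with calcofluor white at 50 µg/mL, and with trypan blue at 20 µg/mL. Apply 20 µL of each strain at 3 × 10^8 cells/mL and incubate at 33°C for five days.

The essential comparison is between each strain's growth on dyed and undyed agar. The replacement stains are workable, but they are not established as less inhibitory or more accurate. Where growth suffers, a lower concentration is the first remedy to try, at some possible cost in contrast.

Once growth is comparable, judge calcofluor fluorescence under ultraviolet light and trypan blue color against both controls. Because the assay is qualitative, record parent-like staining as "no detectable EPS defect."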